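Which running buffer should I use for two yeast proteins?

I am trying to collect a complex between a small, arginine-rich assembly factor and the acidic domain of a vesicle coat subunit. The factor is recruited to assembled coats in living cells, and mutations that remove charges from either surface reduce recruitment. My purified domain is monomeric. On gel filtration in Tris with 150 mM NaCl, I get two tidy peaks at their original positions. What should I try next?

Use 20 mM HEPES, 5 mM NaCl, pH 7.2, and dialyze both samples into it beforehand. Your mutations point to electrostatic binding, which may be weak without the many contacts of an assembled coat. The familiar "low salt" choice of 50 mM can still screen it. Even 10 mM may let the column separate most of the complex, although the interaction works in cells.

Incubate the domain with a twofold molar excess of factor on ice for five minutes, and inject only if nothing precipitates. You may lose the spare factor on the resin, but preserving the complex matters more. Retrieve it with concentrated salt and re-equilibrate well. A vanished peak is therefore no proof of binding, so look for shared fractions on a gel, with individual runs as controls.

These concentrations are not well established across proteins, so follow up at 10, 20, 50 and 150 mM. Nearly salt-free buffer can also create spurious partnerships. Check yours without resin by microscale thermophoresis in running buffer with 0.05% Tween 20, where your charge mutants should bind more weakly.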